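The reagents that make a living process visible can also push it around. I have two examples from today's reading.

To measure metal export, people load bacteria with an isotope and chase it with ordinary metal. A chase near the growth-inhibiting dose floods the cells and can slow isotope loss, possibly through inhibition or internal dilution.

To mark secretion from endothelial cells, people add antibody against the cargo. It traps cargo at the exit and, combined with actin disruption, makes granules fuse with each other far more often, probably by stalling membrane retrieval. In each case, part of the method is really a treatment.

Now for my own job.

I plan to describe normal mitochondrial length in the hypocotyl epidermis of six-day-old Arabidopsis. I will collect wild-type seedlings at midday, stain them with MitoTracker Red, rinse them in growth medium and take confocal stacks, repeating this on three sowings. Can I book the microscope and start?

Nothing I measure will have escaped the label, so any change it causes will repeat faithfully and pass for biology. My dye is the chase or antibody, and length is the readout at risk. Neither example tells me the direction, but stained Arabidopsis mitochondria do look longer than protein-labelled ones. The evidence is thin and the cause unproven, yet I could end up calling them naturally elongated.

So I won't start yet. Native length must come from unstained plants with a matrix-targeted fluorescent protein, checked against an outer membrane marker. If I still want the dye, I'll split reporter seedlings into stained and mock-stained groups, measure both in the reporter channel, average the seedling medians, and calculate percentage bias as 100 × (stained / mock − 1).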